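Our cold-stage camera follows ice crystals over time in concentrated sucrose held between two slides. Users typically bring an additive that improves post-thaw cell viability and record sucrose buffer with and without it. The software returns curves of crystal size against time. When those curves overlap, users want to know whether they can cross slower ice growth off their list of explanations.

Record the additive together with cells before excluding slower ice growth, because cell-free curves can miss inhibition that requires cells.

1. Prepare buffer and washed cells, each with and without the protective dose. Match suspensions at your freezing density so that obstruction by cells is controlled.
2. Add sucrose to 60% by weight and rapidly freeze 6 μL between slides. Image every two minutes for 50 minutes at −8 °C to follow growth.
3. Check whether the additive slows growth only in the pair containing cells. Replicate independently, since evidence for such cell-dependent inhibition is still limited.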